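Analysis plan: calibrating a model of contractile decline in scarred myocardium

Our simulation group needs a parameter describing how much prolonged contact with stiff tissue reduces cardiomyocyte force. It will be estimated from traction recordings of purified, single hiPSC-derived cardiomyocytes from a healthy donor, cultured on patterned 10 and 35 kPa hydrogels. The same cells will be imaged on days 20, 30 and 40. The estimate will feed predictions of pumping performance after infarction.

Force trajectories reflect the medium as well as the substrate. Restoring glucose after purification yields larger, stronger cells at day 20, followed by weakening and earlier death, most markedly on stiff gels. A parameter fitted to such cultures could build a feeding effect into the simulated scar.

Calibration cultures will therefore remain in lactate purification medium from day 12, through replating around day 17, to day 40, without glucose recovery. The medium is glucose-free RPMI 1640, glutamine, B27 with insulin and 4 mM sodium DL-lactate, renewed every two days.

We will verify capture at 1 Hz and calculate each cell's ratio r = F(day 40)/F(day 20). The parameter is the geometric mean of r at 35 kPa divided by that at 10 kPa. Retention will accompany it, since it describes survivors only. We will enroll threefold excess on soft gels and a larger, pilot-determined excess on stiff gels.

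Because evidence for this medium is limited and inconsistent across laboratories, a glucose arm will run throughout at both stiffnesses. If the estimates differ, simulations will be reported with each.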